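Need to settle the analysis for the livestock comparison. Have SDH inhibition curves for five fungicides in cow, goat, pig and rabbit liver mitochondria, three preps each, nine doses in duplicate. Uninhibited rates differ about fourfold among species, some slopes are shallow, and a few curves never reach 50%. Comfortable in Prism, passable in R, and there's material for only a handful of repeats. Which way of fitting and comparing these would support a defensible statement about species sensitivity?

I'd fit each prep separately in Prism and compare log IC50s, treating preps as your replicates, provided they came from different animals.

1. Subtract background, average duplicates and normalise to each prep's vehicle control. Report the fourfold difference in baseline activity separately, since IC50 can depend on the activity present and normalising won't correct that.

2. Fit a variable slope logistic with the top fixed at 100. Fix the bottom at zero if your background was a fully inhibited control, unless there is a clear higher plateau. Use the absolute IC50, where activity crosses 50%, and report slopes too.

3. Report curves that never cross as greater than the highest soluble dose tested. Don't extrapolate or enter that dose as a measurement. For those fungicides, compare IC25 or inhibition at one shared dose across all species.

4. For each fungicide, run a one way ANOVA with Tukey comparisons, applying Holm correction across the five overall tests. Report IC50 ratios with 95% confidence intervals.

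For an overall species claim, use the fungicides with complete IC50s in an R mixed model, logIC50 ~ species * fungicide + (1 | prep), with unique prep IDs. A substantial interaction means stating sensitivity by compound.

Spend your repeats on checking your key species difference at matched uninhibited activity, then on curves that just miss 50%, extending the doses if solubility allows. Added quinone competes with these fungicides and may inflate IC50s unequally across species. If you used it, run that check as succinate:cytochrome c reductase without it, with a glycerol-3-phosphate control for complex III inhibition.

Three preps can easily miss a twofold difference, so avoid calling species equally sensitive, and frame your conclusion around liver SDH sensitivity in vitro under your assay conditions.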